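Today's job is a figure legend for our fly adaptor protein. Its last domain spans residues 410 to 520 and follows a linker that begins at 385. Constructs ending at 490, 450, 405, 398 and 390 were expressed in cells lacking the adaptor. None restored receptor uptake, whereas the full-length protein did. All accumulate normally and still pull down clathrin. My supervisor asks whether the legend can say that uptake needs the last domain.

Most people would line up the five failures and call the domain necessary, and that is my first inclination too. It would be unsafe if every construct retained a piece of the domain. Such a fragment can disable an otherwise capable protein without lowering its abundance, so that a deeper cut brings function back.

I therefore compare the endpoints with the map. The proteins ending at 490 and 450 do retain fragments, and I give them little weight. Those ending at 405, 398 and 390 stop before the domain begins. The rest of the adaptor has thus been tried alone at three boundaries, and it fails with no fragment present to interfere. Its clathrin binding also argues against a generally ruined protein.

The straightforward reading stands. I will plot uptake with the adaptor-null cells set to 0% and full-length rescue set to 100%, and mark the domain above the endpoints. The legend will read, "The C-terminal domain is required for receptor uptake in these cells."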